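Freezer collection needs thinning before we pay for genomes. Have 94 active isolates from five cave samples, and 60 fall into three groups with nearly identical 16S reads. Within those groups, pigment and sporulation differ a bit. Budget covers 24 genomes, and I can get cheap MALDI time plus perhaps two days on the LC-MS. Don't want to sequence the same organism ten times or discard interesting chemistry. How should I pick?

Pick for chemical diversity, since nearly identical 16S reads can hide quite different biosynthetic genes.

- Run all 94 on MALDI in triplicate, using formic acid and acetonitrile extracts from matched cultures. Treat isolates as probable duplicates when they cluster as tightly as replicates and share appearance and activity.
- Take about 60 representatives to LC-MS/MS, grown on the medium where they showed activity. Twenty-minute runs leave room for medium blanks and pooled controls. Use GNPS networking to flag known compounds.
- Allocate roughly nine genomes to the three big groups and fifteen to the other 34 isolates, successively choosing whichever adds the most new molecular families. Break ties by cave sample, pigment and sporulation.

If LC-MS falls through, IDBac can compare small-molecule MALDI profiles instead. Keep glycerol stocks of all 94, since unsequenced isolates may prove interesting later.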